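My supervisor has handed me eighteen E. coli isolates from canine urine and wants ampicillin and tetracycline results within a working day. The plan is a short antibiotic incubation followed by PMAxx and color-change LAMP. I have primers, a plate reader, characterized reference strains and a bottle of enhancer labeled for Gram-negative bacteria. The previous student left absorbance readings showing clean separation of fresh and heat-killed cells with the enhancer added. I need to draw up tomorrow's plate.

PMAxx tells me whether a cell lets dye in, which is a different question from whether it is dead. Resistant E. coli exposed to ampicillin can lose their whole signal when enhancer is present. Susceptible cells exposed to tetracycline can keep theirs when it is absent, presumably because their membranes stay intact. A single mix could therefore mislead me whichever one I picked, and the inherited readings can't help because those cells had no antibiotic.

Tomorrow's plate goes to the reference strains, then. For each drug I need a resistant and a susceptible strain, exposed and unexposed, under three treatments: no dye, dye only, and dye with 1× enhancer. Heat-killed and no-template controls go alongside.

I'll begin near 10^7 CFU/mL, with 30 minutes at 37°C in a final 16 µg/mL ampicillin or 8 µg/mL tetracycline. Staining is 25 µM PMAxx for 10 minutes in the dark, followed by 10 minutes of light on ice. My LAMP score will be (sample − blank)/(no-template control − blank), using absorbances. A positive must exceed the mean no-template score by more than two standard deviations of those scores.

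The deciding tubes are the exposed ones. I'll accept a treatment only if the resistant strain holds near the live level while the susceptible strain turns negative. I anticipate dye only for ampicillin and added enhancer for tetracycline. As a qPCR cross-check, Ct with dye minus Ct without dye should be live-like for the exposed resistant strain and larger for the susceptible one.

Both exposed references then accompany every batch of dog isolates. A failed reference, or an ampicillin signal lost under unvalidated enhancer conditions, means "indeterminate," a corrected repeat and broth microdilution.

Support for these settings is slim, and other resistance mechanisms may behave differently. Even matched conditions can miscall a resistant isolate, so I'll report results as presumptive until we've validated them against microdilution here.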